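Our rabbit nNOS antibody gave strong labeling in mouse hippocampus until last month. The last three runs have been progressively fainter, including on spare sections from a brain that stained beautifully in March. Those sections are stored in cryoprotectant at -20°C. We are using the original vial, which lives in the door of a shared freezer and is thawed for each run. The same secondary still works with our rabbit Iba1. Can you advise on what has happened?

The nNOS antibody has most likely deteriorated from repeated thawing and temperature swings in the freezer door. Your Iba1 result clears the secondary, and sections generally keep well in cryoprotectant.

1. Get a fresh vial, ideally from the same lot, and compare it with the old one on March sections at your usual dilution. If only the fresh one works, you have your answer.
2. If both are faint, stain recently cut tissue with fresh buffers to check for a storage or solution problem.
3. Divide the new stock into single-use aliquots of at least 10 µl and keep them at the back of a manual-defrost freezer, unless the datasheet says otherwise.

Doubling the old antibody's concentration may tide you over, but don't use those runs for quantitative comparisons.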